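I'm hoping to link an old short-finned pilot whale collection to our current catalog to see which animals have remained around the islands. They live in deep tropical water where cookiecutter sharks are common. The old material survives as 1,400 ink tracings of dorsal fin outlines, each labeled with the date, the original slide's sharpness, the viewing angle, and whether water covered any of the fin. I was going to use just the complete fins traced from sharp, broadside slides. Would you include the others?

I would use the selection you propose. Angled and partial views earn their place when a photograph records healed bites on the body, because shading can expose hollows that are hard to see from abeam. Your whales may well have carried such bites, but an ink outline preserves neither skin nor shading. An oblique tracing offers only a foreshortened fin, which invites both false and missed matches.

Use the labels to select complete fins from sharp slides taken at or near a right angle, and leave the rest in the archive. Screen the modern photographs to the same standard for this comparison. Scan the tracings, bring both sets to a common fin height without altering proportions, and compare the number, shape, and relative positions of notches. Ask a second examiner to confirm each pairing independently, requiring at least one conspicuous shared feature.

Leave smooth fins unassigned. Fins also acquire damage over time, so a confirmed match shows that a whale was present in both periods, while failure to find one does not prove that it left.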